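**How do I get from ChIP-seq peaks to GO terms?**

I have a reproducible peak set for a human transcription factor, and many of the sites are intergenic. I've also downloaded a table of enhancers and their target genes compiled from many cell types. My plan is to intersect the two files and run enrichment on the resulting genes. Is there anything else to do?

**Best answer:** Yes, keep the peaks that fail to intersect. Your table covers only part of real regulation, and losing everything outside it costs sensitivity. It improves on plain nearest-gene annotation only when you fill its gaps.

Use the nearest gene for peaks within 5 kb of a start site, the listed targets for distal peaks in linked enhancers, and the nearest gene again for everything left. Don't inflate enhancers to 1 kb for extra overlaps, as that tends to backfire. Then use a length-adjusted test such as Poly-Enrich.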